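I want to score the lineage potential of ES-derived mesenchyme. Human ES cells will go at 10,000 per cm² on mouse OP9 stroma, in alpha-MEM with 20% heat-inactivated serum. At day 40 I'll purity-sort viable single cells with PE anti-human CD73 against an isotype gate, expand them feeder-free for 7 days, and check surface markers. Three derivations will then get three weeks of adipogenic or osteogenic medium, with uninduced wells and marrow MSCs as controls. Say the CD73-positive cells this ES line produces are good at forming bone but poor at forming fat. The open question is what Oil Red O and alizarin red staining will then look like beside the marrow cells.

Let's first ask whose cells we would be staining. OP9 cells readily make fat, so substantial carryover could disguise a poorly adipogenic human population. However, we are selecting with an anti-human CD73 antibody, excluding dead cells and doublets, and sorting for purity. That should leave roughly a percent or two of mouse cells at most. To reach a substantial share in seven days, they would need about four more doublings than the human cells, which is unlikely when those are also expanding. The human marker check would reveal a large negative population, and a few survivors would give only scattered fat foci.

We should also consider that osteogenic medium can deposit mineral nonspecifically, particularly on dying cells. With healthy layers, that is unlikely to mimic strong, cell-associated nodular staining.

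So we expect strong alizarin red staining in the induced ES-derived cultures, comparable to marrow MSCs or possibly greater. Oil Red O should show only sparse positive cells with small droplets, beside plentiful droplet-filled adipocytes in the marrow wells. Uninduced wells should be essentially negative for both. That pattern across the three derivations would fairly reflect this line's bias toward bone.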